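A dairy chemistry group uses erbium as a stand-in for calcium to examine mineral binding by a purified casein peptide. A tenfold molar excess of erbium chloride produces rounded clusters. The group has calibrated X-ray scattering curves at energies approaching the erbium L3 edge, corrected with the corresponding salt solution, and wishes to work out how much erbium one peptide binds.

Give the model spheres an ErCl₃ phase beside peptide·Erₓ and water. Clusters can collect salt that no blank removes, and calling it bound can exaggerate binding about tenfold.

With n₁ complexes and n₂ salt units per volume, erbium density is m = xn₁ + n₂. Their electrons, minus those of displaced water, give contrast Δρ. The amplitude is proportional to Δρ + m(f′ + if″), so intensity contains Δρ², Δρm and m², each multiplying the same sphere function. Fit these simultaneously.

Since m/n₁ = x + n₂/n₁, quote x alone. Scattering leaves this division ambiguous, so constrain densities and fractions and assay washed clusters.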